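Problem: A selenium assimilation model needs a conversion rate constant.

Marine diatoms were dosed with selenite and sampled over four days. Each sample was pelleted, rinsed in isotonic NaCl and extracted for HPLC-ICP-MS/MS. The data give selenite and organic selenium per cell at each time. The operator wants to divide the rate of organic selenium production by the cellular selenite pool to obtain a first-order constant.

Action: Remeasure the pool first. NaCl can leave surface selenite behind, enlarging your denominator and making conversion seem slow. Give fresh samples three cold centrifugal washes, each in isotonic saline supplemented with 25 mM phosphate. This strips more external selenite while largely sparing organic forms.

Verification: Support comes from few species, so compare extracts after one, two and three washes, with phosphate present or absent. Rinse liquid misses whatever remains attached. Fit the constant once selenite per cell plateaus with organic selenium unchanged, treating the remainder as wash-resistant rather than proven internal.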